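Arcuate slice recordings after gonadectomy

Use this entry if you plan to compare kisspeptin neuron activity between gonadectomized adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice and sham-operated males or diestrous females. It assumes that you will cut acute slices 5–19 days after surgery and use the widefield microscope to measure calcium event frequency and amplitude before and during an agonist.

Expect severalfold higher resting fluorescence after gonadectomy in either sex, despite the constitutive promoter. Settings chosen on controls may therefore saturate during stimulation.

1. Pilot two or three mice per group at one nonsaturating setting. Compare background-subtracted fluorescence between events to gauge the gap.
2. Apply your strongest stimulus and look for clipped pixels, because an acceptable resting image doesn't guarantee room for peaks.
3. If no setting suits both groups, fix exposure and gain and adjust illumination per slice until baseline histograms match. Keep the 90th percentile below 20,000 of 65,535, which leaves room for senktide responses. Gonadectomized slices need about a third of the control setting, or much less.
4. Log delivered power and compare bleaching, since light doses now differ.
5. If resting brightness is an outcome, also image every slice at a common, nonsaturating setting, because matching hides the difference.
6. Report (F − F0)/F0, with F0 as resting fluorescence. This cancels illumination scaling, though any resting calcium difference would still affect it.

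Keep a shared setting only when stimulated gonadectomized slices stay unclipped and controls stay well above noise.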